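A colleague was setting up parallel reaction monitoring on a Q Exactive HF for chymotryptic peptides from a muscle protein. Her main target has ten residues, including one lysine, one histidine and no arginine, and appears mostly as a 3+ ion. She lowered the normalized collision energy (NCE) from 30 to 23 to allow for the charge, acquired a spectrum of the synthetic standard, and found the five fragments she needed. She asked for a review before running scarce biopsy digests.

The setting of 23 may still be much too high. This ion has three protons but only two basic side chains, counting Arg, Lys and His and ignoring the N-terminal amine. The spare proton probably promotes backbone cleavage at very little energy. Its optimum can therefore lie in the mid-teens, even if the 2+ ion prefers ten units more. Needing five fragments is no reason to stay higher, because several can already be abundant there, and extra energy destroys the long ones.

That estimate may shift between instruments, so she should infuse the standard and sweep NCE from 4 to 42 in steps of 2, taking five scans per setting in random order. She should keep fragments of at least three residues, exclude precursor-derived ions, average the scans, and choose the energy giving the highest absolute intensity for the fifth-ranked fragment. The signal should fall on both sides, and surviving precursor is acceptable. Before running biopsies, she should confirm the dominant charge by LC-MS and record a new reference spectrum.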